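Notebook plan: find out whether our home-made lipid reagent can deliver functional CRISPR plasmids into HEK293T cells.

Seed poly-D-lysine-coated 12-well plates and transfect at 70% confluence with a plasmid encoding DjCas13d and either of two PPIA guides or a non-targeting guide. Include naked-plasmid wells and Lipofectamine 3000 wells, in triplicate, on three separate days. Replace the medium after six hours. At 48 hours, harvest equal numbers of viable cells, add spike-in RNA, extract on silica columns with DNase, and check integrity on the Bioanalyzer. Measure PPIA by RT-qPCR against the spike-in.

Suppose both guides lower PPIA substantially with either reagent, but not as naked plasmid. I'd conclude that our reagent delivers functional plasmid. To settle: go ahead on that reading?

What else could make PPIA fall in that pattern if our reagent had not delivered working plasmid? We can take the candidates in turn.

Lipid toxicity could lower RNA levels or kill cells. However, the non-targeting wells receive the same reagent and the same Cas13 plasmid backbone, so a drop relative to them cannot easily be blamed on the lipid. Harvesting equal numbers of viable cells further limits the effect of cell loss. Losing transfected cells preferentially would tend to hide knockdown rather than create it.

Collateral cleavage deserves a closer look, because Cas13 activated by an abundant transcript such as PPIA can cut bystander RNA. That could undermine a housekeeping reference, but we are normalizing to an external spike-in added per equal cell number, and the Bioanalyzer would reveal gross degradation. More importantly, collateral cutting requires expressed Cas13, a guide and target recognition. It could exaggerate the apparent specific knockdown, but it would still be evidence of functional delivery.

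Could the effect arise in the tube? Cleavage after lysis is unlikely in denaturing column buffer, and the enzyme would have had to be made in the cells anyway. DNase limits interference from plasmid and genomic DNA, including PPIA pseudogenes, and leftover template would generally mask a fall. Two guides agreeing makes a sequence-specific accident unlikely. Finally, the naked-plasmid wells show that unaided uptake is insufficient, while Lipofectamine confirms that the constructs work.

None of these alternatives holds up against the controls, so I would go ahead as planned. If both guides lower PPIA substantially against the matched non-targeting wells, I am confident we can conclude that the reagent delivers functional plasmid into HEK293T cells. The risk of that reading being wrong is low, because it claims only delivery and does not depend on perfectly specific knockdown.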